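How far can a typical value be trusted? Mice in anxiety tests commonly bury about ten of twenty marbles, but mothers with pups bury around one. A drug experiment planned on the typical score leaves no room to see a reduction.

Typical values can also run low. Standard proton exchange rates place the best pH for NMR of a labelled hyaluronan sugar nearly two units below its optimum, probably because its protons exchange unusually. Each prediction makes an unfamiliar case resemble familiar ones.

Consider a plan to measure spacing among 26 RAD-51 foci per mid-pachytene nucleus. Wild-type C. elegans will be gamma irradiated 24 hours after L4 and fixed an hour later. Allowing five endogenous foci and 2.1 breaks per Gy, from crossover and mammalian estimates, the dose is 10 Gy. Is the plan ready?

Again, a value typical of other cases is setting the design, and will impose their behaviour on the forecast. The 2.1 stands where the burying score and exchange rates stood. Only measurement reveals the direction of error: here, about 12 foci may appear, leaving few intervals on six chromosome pairs.

For unresolved reasons, the gain can be just 0.7 foci per Gy. The revised estimate is (26 − 5)/0.7 = 30 Gy. Because findings differ between laboratories, first test 0, 10, 20, 30 and 45 Gy, with six gonads per dose across two replicates. Choose from those counts, preferring 30 Gy or less for spacing measurements, since 60 Gy or more shifts foci toward chromosome centres.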